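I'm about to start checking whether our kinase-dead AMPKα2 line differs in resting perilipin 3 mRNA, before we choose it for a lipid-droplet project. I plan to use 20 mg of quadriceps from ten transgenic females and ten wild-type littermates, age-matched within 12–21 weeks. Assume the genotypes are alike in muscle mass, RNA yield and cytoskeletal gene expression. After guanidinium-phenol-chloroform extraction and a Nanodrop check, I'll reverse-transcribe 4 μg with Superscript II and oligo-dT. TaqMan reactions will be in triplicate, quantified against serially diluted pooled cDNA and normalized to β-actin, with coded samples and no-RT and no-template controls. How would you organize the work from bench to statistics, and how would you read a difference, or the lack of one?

My first thought is the denominator, because a genotype shift in β-actin would appear as an opposite shift in perilipin 3. A false 1.5-fold increase would require β-actin to fall by a third, about 0.6 cycles. With cytoskeletal expression and RNA yield alike, I have no reason to expect that, and the β-actin values at equal input will provide a check anyway.

I also wonder about sampling, since feeding, recent activity and quadriceps region can affect lipid-related transcripts. These would need to track genotype to create a false difference, which is unlikely with matched littermates collected in the same way. The quantities look workable too: 20 mg should give roughly 6–15 μg of RNA, and 4 μg is within the enzyme's range.

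I would collect the same muscle region at a consistent time and feeding state, snap-freeze it, and extract in batches containing both genotypes. After checking purity and integrity, which matters for oligo-dT priming, I would reverse-transcribe everything together. I would use exon-junction assays, balance genotypes across plates, and require standard curves that bracket the samples with about 90–110% efficiency, along with negative or negligible control signals. Then I would average the triplicates, divide perilipin 3 by β-actin for each mouse, and compare log ratios with Welch's test, or a model including litter if the mice are paired that way, reporting the fold change and its 95% confidence interval.

The plan is sound, and I would read a clear difference as a real genotype-associated change in resting quadriceps perilipin 3 mRNA in females. If variation between mice is roughly 20–25%, ten per group should detect a change of roughly 30–35%. A narrow interval around one would argue against a substantial difference, while a wide one would be inconclusive. Neither result establishes protein abundance or droplet behavior, so I would add a perilipin 3 blot if the project depends on those.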